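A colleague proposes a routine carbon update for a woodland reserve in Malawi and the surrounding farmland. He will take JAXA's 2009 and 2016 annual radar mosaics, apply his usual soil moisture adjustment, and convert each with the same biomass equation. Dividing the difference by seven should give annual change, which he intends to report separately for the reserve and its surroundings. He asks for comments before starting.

An annual mosaic is assembled from paths acquired on different days, and these two mosaics also come from different sensors. Their difference can contain subtle stripes and an offset near 1 dB, about 25% in power, where the trees have not changed. Practical experience is that moisture does not fully account for the sensor discrepancy.

The most important revision is to cross-calibrate at stable sites outside wetlands and steep terrain, noting that their real average growth will be removed too. He should then use four years per period and calculate 100 × (late − early) / (early × years elapsed) in linear power for all 16 pairs. After masking path segments that are repeatedly anomalous in overlapping windows, he should weight each year's backscatter and acquisition date by its surviving pairs. The biomass difference is then divided by each pixel's own interval.

This screening is usable, though not shown to surpass plain averaging or moisture correction. His adjustment should stay if it reduces stripes and false change. Approve the update once path edges fade, known clearings remain and held-out stable sites change less than under plain averaging.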